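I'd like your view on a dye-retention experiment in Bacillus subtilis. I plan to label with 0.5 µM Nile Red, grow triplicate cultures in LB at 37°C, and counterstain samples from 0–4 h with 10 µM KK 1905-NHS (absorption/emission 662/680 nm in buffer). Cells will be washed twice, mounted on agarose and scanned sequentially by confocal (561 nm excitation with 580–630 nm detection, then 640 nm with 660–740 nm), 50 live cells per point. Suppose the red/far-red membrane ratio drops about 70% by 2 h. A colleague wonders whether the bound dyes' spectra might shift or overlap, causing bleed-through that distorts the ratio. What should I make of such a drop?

Your colleague is right that spectra can shift on binding, particularly Nile Red's, but the shift would have to be large to defeat these settings. Membrane-bound Nile Red absorbs around 550 nm and is barely excited at 640 nm, so its long emission tail contributes little during the far-red scan. KK 1905 may absorb weakly at 561 nm, but a dye emitting at 680 nm gives almost nothing at 580–630 nm. Shifts of 10–20 nm would not change this, and roughly constant bleed-through would tend to compress a decline. Singly stained cells will confirm that it is small.

The denominator could also drift, since an NHS ester reacts with amines in LB as well as on cells. However, the far-red signal would have to rise more than threefold to explain the whole drop, or quench Nile Red much more strongly at later times. Neither is likely if you counterstain each sample identically in amine-free buffer with fresh dye. Looking at the two channels separately will reveal any such drift.

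The remaining question is where the Nile Red goes. It binds noncovalently, so it can leave during washes and exchange between cells, while growth spreads it over new membrane. Identical washes should remove a similar fraction each time. Growth is a much larger effect: a fall to 30% needs only about 1.7 doublings, easily achieved in two hours in LB even with a lag.

I would read the drop as a real decline in Nile Red signal per unit of membrane, with bleed-through contributing very little. Dilution by growth is the likeliest main cause, possibly with some release into the medium. Record optical density and multiply the normalised ratio by the fold increase in biomass. A value near 1 is consistent with the population retaining its dye, whereas a value well below 1 indicates additional loss.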